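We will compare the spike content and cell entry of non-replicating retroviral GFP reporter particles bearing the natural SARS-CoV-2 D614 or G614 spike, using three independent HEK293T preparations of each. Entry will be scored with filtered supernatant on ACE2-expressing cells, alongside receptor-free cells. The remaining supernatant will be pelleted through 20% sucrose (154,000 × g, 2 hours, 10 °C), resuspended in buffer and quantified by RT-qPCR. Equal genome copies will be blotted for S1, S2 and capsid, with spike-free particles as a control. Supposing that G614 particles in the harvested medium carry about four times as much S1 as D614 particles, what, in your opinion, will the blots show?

Pelleting through sucrose is a long-standing way to recover retroviral particles, so I ask what it takes for granted. It needs particles dense enough to cross the cushion and surface proteins that stay attached. These particles have ordinary retroviral cores and will pellet well. Attachment deserves more thought, because cleaved S1 is held to S2 noncovalently, and the weaker D614 association might give way during the spin or resuspension.

For that to turn a fourfold difference into an eightfold one, D614 would have to retain only half as large a fraction of its remaining S1 as G614 does. Centrifugal force on a single protein is tiny compared with the forces that hold subunits together. Resuspension shear and spontaneous shedding are more plausible, but two hours at 10 °C is mild beside the time already spent at 37 °C. I would expect at most a modest widening of the gap.

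I also wonder whether free S1 or spike-bearing vesicles could blur the comparison. Soluble S1 sediments too slowly to contribute much beneath the cushion. Some vesicles will come through, but they would have to carry a large share of the spike in a very different variant ratio, and nothing here suggests that.

I expect an S1 band roughly four times stronger for G614, with similar capsid bands, and capsid alone in the spike-free lane. S2 should differ less if shedding explains most of the gap, or rise alongside S1 if incorporation does. The blots should reasonably represent the particles used for entry.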